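When people distinguish intact from temporally scrambled point-light figures, the cost of turning the display upside down depends on what you scramble. With two fighting figures shown as short-lived dots, desynchronizing the joints within each limb gives thresholds (the scrambling needed to tell displays apart) that roughly double with inversion. Shifting intact limbs against each other in time gives about equal thresholds in both orientations. Whole-limb shifts seem the more configural manipulation, and so the natural choice, but they give no detectable inversion cost in observers who otherwise show a clear one. A missing cost therefore does not, by itself, show that biological motion processing is absent.

1. Scramble within limbs to obtain an inversion cost. With upright displays, observers need only about half as much within-limb as whole-limb scrambling, and inversion removes that advantage. A possible reason is that breaking the limbs leaves only the intact alternative looking human, a difference that inversion weakens, whereas both alternatives look human after whole-limb shifts. Alternatively, observers may detect whole-limb shifts through an orientation-independent cue such as lost synchrony. The advice holds either way.

2. Give each joint in a limb a different time offset, since one offset for the whole limb preserves its internal motion. Omit the head and use three randomly chosen limbs per figure, each with three joints. Draw three random offsets and assign them to each limb's joints in random order. Reusing the offsets across limbs lets you match a whole-limb condition, in which each limb takes one of the three, although reuse isn't established as necessary for the cost itself.

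3. Present intact and scrambled alternatives under the same conditions, and invert both on inverted trials. Displays lasting 1.5 seconds work, with nine dots sampling the two figures' 18 retained joints and each dot switching joints after 120 milliseconds.

4. Vary the spread of the offsets to find the 75 percent correct threshold in each orientation, then divide each observer's inverted threshold by the upright one. Expect a group average near two under these conditions, with variation between individuals.

The inversion contrast between schemes isn't established for single figures, walking, continuously visible dots or other durations. For such displays, interleave the two matched schemes and compare their inverted-to-upright ratios. A reliably larger within-limb ratio shows that the choice matters there too. Conventional temporal scrambling of individual joints also breaks up limbs and gives an inversion cost, so you need not replace it, and whole-limb shifts remain appropriate when coordination between limbs is itself your question. When you need an inversion cost, desynchronize the joints within limbs by default.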